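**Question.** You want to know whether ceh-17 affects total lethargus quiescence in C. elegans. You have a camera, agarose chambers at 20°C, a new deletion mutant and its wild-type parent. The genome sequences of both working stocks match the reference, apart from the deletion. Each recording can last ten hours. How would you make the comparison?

**Model answer.** Comparing strains tests whole genomes, so unlisted differences can be mistaken for a gene's effect. Viral mutants and their repaired controls, for instance, can differ at many unintended sites. Likewise, stock-center ceh-17(np1) carries fln-2(ot611), and this or another variant masks its quiescence deficit, making genotyping, outcrossing and bout analysis necessary.

Such masking requires a background variant, and the sequences here show none. I would therefore compare mutant and parent directly. I would film them together at one frame every two seconds, subtract consecutive images, and call changes below 1% of body size quiescent. I would then compare quiescent fractions in ten-minute windows across lethargus.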